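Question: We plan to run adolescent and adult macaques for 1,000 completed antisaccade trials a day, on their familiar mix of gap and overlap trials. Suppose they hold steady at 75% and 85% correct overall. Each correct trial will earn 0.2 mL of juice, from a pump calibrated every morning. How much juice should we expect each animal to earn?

Best answer: Pump drift is the natural worry, but daily calibration covers it.

You are relying on a figure that pools failures of different origins, which misleads whenever it is taken to measure just one of them. Antisaccade accuracy reflects lapses, pacing and capture, which can peak about 100 ms after the cue. Labs differ on that pattern, so a claim about reflex control would need checking against cue-to-saccade time.

Your question, though, depends only on how many trials pay out. Capture may well cause some errors, but every error withholds the same drop. Multiply trials by overall accuracy and drop size, and expect 150 mL a day per adolescent and 170 mL per adult.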